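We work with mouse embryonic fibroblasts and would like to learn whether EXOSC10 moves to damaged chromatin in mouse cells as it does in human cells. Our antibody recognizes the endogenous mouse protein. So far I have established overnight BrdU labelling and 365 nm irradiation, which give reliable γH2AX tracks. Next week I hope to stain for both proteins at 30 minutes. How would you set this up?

EXOSC10 normally crowds into nucleoli, so overlooked tracks could masquerade as a species difference. If nucleoli dominate your undamaged fibroblasts, release the protein with actinomycin D for one hour before irradiating.

Start at 40 nM. That is a HeLa dose, so titrate to the lowest concentration that shifts staining from nucleoli to nucleoplasm. You want RNA polymerase I inhibited and polymerase II working, because losing the latter impairs recruitment. Verify continued nucleoplasmic transcription with ethynyl uridine, and run drug-only and laser-only dishes beside the pretreated, irradiated ones.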